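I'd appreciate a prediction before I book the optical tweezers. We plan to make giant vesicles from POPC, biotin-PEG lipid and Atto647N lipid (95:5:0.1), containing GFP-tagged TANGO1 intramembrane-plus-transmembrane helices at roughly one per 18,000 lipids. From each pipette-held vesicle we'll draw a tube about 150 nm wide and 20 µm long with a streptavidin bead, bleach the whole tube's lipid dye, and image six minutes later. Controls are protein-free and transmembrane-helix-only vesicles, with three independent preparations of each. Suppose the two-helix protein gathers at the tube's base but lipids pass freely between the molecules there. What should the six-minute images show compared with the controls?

A bleached lipid in the tube stays dark, so recovery requires it to wander out through the neck while fluorescent lipids wander in. With a diffusion coefficient of roughly 3 to 5 µm²/s in fluid POPC, the slowest relaxation time of a 20 µm tube open at one end, 4L²/(π²D), is about 30 to 55 seconds. The tube holds only about 9 µm² of membrane, around 3% of a vesicle 10 µm across, so bleaching barely depletes the reservoir. By the second or third minute most lipids have exchanged, and six minutes allows at least six relaxation times.

The protein could conceivably slow lipids throughout the membrane, leaving a dim tube that resembles a blocked neck. However, diffusion would have to fall roughly four- to sixfold to leave even a 15% deficit. At one protein per 18,000 lipids, neighbours are roughly 75 nm apart and their helices occupy well under 1% of the surface. A lipid spends nearly all its time in ordinary POPC, so such slowing is implausible. At the base it meets more protein, but if it passes freely, a short detour adds little to a 20 µm journey.

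The six-minute images should therefore show essentially complete recovery of Atto647N along the tube, roughly 90 to 100% of its pre-bleach level, indistinguishable from the protein-free and single-helix controls. The two-helix vesicles should differ only in showing GFP concentrated at the tube's base. Accumulation alone would not keep the tube dark.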